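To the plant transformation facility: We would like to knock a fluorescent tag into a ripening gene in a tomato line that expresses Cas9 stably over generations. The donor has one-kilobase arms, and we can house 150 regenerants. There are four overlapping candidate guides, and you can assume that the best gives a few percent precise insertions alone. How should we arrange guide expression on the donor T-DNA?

Thank you for the details. Cas9 silencing is the usual first concern, but your line's stable expression answers it. What needs thought is how hard to drive a reaction that is already adequate, because past a certain point more treatment often yields less of what you want.

Microscopists see this when they anchor cells to a swelling gel to enlarge them. Brief anchoring lets dense structures expand well, whereas long anchoring holds them back, probably by overfixing them.

Cassette number is your equivalent of anchoring time. Loading all four guides might fill your greenhouse with plants lacking a clean insertion, and persuade you that the gene is hard to target. In Arabidopsis, adding cassettes to an efficient guide can bring no further cutting and severalfold fewer precise alleles, even as junction PCR looks healthy. The cause is unsettled and reports conflict, so for tomato this is only a suspicion.

We suggest the following. Confirm the guide ranking in your own Cas9 line by measuring indels in about twenty transformants per guide, and build the donor with one cassette of the winner. Record junction positives separately from precise events, which must give the correct full-length product with primers outside both arms. If you obtain a few percent, keep that construct. If the rate is nearer 0.5%, where extra cassettes can help, test the runner-up alone and the four-guide version beside the original, and choose by precise counts.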